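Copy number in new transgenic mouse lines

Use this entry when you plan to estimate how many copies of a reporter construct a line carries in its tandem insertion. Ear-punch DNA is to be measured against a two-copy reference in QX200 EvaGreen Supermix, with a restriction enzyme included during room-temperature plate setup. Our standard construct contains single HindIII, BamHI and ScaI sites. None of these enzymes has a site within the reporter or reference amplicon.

1. Choose ScaI-HF, at 5.5 U per 22 µL for 15 minutes. It cuts in this supermix at room temperature, whereas about 5 U of HindIII-HF or BamHI-HF leaves most DNA whole, perhaps because the formulation slows them at that temperature. Unseparated copies share a droplet, so expect uncut arrays to read low.

2. Rehearse the digest with about 140 ng of mouse DNA in 22 µL of 1× supermix, keeping dose, time and temperature identical to plate setup. An enzyme can be recommended, and active in its own buffer, yet fail here.

3. Run the product on agarose with an undigested sample and a conventional buffer digest. These show how failure and success look for your DNA.

4. Require a smear comparable to the conventional digest. If the DNA still looks undigested, change enzyme and return to step 2, since the copies are still linked.

5. Include blanks and a newly made standard after any change, because a gel does not show assay performance. When these pass, measure the new lines with the verified digest.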